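A protein engineer might reasonably expect a receptor rebuilt for a synthetic chemical to ignore its natural hormone. Yet one such plant receptor still responds weakly at high hormone doses, probably because its binding pocket keeps some of the old fit. A label such as "insensitive" or "off" often describes a reduction only.

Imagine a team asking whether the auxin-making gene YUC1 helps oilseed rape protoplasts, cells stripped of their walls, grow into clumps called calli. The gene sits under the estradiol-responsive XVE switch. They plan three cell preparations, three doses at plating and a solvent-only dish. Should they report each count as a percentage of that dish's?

That calculation takes "off" literally. The receptor's remnant is exposed by abundant hormone, whereas the switch's could be exposed by cells that respond to a little extra auxin. In Arabidopsis, uninduced YUC1 can raise callus yield. If rape behaves similarly, setting the solvent dish to 100% would erase the benefit being sought.

The team should instead report calli per protoplast plated, comparing transgenic with identically treated wild-type cells at every dose, including zero and a mild 0.1 µM. Measuring the transcript in uninduced cultures should reveal whether their line leaks. They should also dose a second series just before the cells first divide, a timing that can work better in Arabidopsis.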